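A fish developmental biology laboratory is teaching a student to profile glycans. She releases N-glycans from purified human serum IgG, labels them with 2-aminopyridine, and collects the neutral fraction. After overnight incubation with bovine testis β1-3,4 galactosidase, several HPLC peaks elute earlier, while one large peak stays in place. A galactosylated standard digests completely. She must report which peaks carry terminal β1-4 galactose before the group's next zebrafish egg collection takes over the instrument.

An unshifted peak can mislead when a sample contains galactose linked β1-4 to another galactose. Zebrafish egg glycans can carry this cap, which resists the bovine enzyme and also shields the antenna's fucose from α1-3,4 fucosidase. The student's sample, however, is human IgG. Its well-characterized glycans lack the cap, and their galactose is linked β1-4 to GlcNAc, just as in an ordinary standard. The usual reading therefore applies, and she can proceed as follows.

1. Run the digest beside an equal aliquot incubated with inactivated enzyme. This separates cleavage from changes caused by buffer or handling.
2. Confirm that the standard has digested completely under the same conditions. Because it has the same linkage as the sample, it is a suitable test of enzyme activity.
3. Convert retention times to glucose units with a labeled glucose oligomer ladder. On an amide column, each galactose removed lowers retention by roughly one unit.
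4. Match each disappearing peak to its product. Glycans with one or two galactoses collapse onto their ungalactosylated counterparts, so an existing peak may grow. If LC-MS is available, each galactose removed corresponds to 162.053 Da.
5. Score the peaks that move as carrying terminal β1-4 galactose. The enzyme also cleaves β1-3 linkages, so the linkage assignment here rests on the established structures of IgG glycans.
6. Score the stationary peak as lacking terminal galactose. A large ungalactosylated peak is expected in IgG, and its retention can be matched to a reference profile.

The fucose on these glycans is attached to the core and does not obstruct the galactosidase, so fucosidase pretreatment is unnecessary. She has no need for a capped standard, methylation analysis or NMR, and can report the result from the ordinary digest.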